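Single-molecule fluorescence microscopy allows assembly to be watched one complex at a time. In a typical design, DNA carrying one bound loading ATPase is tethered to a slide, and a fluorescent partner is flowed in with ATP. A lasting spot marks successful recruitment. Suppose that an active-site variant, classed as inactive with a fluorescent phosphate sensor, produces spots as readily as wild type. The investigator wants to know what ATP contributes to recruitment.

Test the variant for one round of cleavage before calling hydrolysis dispensable. Each spot may need only one ATP, and the sensor cannot see phosphate that stays inside the enzyme. Incubate the assembled components with alpha-labelled ATP, keeping enzyme in excess over nucleotide. Denature timed samples, separate the nucleotides and compare ADP/(ADP + ATP) with an enzyme-free control. Then repeat the imaging for both proteins with buffer, ATP and non-hydrolysable AMP-PNP. Recruitment stimulated by the analogue suggests that binding suffices. Failure settles nothing, because analogues can imitate ATP poorly.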